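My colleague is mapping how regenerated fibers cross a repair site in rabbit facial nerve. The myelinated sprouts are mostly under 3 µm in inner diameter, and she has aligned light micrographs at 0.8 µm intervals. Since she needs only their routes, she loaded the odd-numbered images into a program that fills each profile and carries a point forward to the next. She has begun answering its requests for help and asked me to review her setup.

She should restore the even-numbered images. In fibers this thin, a slight bend or change of shape can put the carried point outside the interior. Doubling the gap halves the steps but more than doubles the failures at each, leaving roughly a third more corrections, even when routes are all she wants. That estimate is not established for regenerating nerve. She can check it by following the same representative sprouts over a short distance with both image sets and counting all the requests for help over that distance, instead of requests per image.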